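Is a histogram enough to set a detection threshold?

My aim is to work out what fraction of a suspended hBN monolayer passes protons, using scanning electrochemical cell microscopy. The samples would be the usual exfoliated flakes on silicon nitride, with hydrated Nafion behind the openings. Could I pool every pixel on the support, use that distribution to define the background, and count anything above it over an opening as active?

You risk reporting too small an active fraction and calling conducting crystal inactive. Some wrinkles joined to openings carry proton current onto the support. Pooling those pixels raises both the mean and the spread of your background, which pushes up the threshold. Featureless suspended hBN is the first thing you would lose, since it gives only around a fifth of the current seen at suspended wrinkles.

A histogram also discards position, which you need to interpret its high tail. Put the above-noise support pixels back on the map and compare them with the surface shape, for example using AFM recorded after the Nafion was applied. Include the surrounding openings, as their wrinkles can stray into your field of view.

Where a wrinkle ties the activity to an opening, give that current its own entry and leave the transport route unspecified. Where nothing does, look into damage or a leak. Once the tracing is finished, rebuild the histogram from flat supported regions that avoid all wrinkles and rims, and set your threshold from that distribution.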